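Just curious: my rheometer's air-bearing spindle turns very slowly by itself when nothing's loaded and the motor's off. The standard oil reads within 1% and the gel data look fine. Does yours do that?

I don't have a rheometer of my own, but yes, that's normal for an air bearing, and nothing you describe needs fixing. It's often called windmilling or the turbine effect. The air never flows through the bearing perfectly symmetrically, so it puts a tiny torque on the shaft. With almost no friction and no sample to resist it, that is enough to turn the spindle.

The instrument corrects for this residual torque through a routine usually called rotational mapping or motor adjustment. Your oil reading within 1% is good evidence that all is well, and most gel measurements involve torques far above the drift.

You only need the usual habits:

- Run the mapping at the manufacturer's recommended interval, with the geometry fitted and no sample loaded. It's also worth doing before measuring very weak gels or thin liquids, or running low-stress creep tests, where tiny torques matter.
- Keep the air clean, dry and at the specified pressure.
- Have the air on before turning the spindle or changing geometry, because the bearing surfaces can be damaged without their cushion.

A slow, smooth drift shows that the bearing is floating freely, so go ahead and load your next sample.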